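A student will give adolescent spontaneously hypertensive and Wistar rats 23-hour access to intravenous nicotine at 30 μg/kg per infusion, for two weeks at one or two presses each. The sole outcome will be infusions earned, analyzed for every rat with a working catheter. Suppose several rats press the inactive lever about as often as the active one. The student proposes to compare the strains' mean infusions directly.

**1. When can weak lever preference complicate a strain comparison?**

It does so when an acquisition label determines who is counted or tested further. Some adolescent rats take considerable nicotine without a reliable preference at low requirements, then discriminate once the requirement rises. Excluding them shapes the strain gap in acquisition and leaves demand estimates based on early discriminators. Such designs call for keeping high-intake rats through escalation and reporting early and late counts alongside everyone's intake.

**2. Which feature of this plan settles whether that applies?**

Every rat with a working catheter enters the analysis, and the only outcome is infusions. A rat that presses both levers equally contributes its infusions just as any other does. Calling it an acquirer or a failure would change neither strain's mean.

**3. What should the student do?**

The proposed comparison stands, with no need for an escalation phase or second classification. The student should calculate each rat's mean infusions over the planned sessions, compare the strains as usual, and report the difference with its confidence interval as a difference in nicotine intake.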